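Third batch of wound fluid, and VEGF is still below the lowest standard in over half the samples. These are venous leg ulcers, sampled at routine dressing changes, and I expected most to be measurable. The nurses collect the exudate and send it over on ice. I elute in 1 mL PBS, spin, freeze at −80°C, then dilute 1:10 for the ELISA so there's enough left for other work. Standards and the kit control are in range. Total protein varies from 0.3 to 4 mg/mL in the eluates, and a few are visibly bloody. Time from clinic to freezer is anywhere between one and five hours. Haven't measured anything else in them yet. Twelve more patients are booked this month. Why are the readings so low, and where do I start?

You're most likely diluting the VEGF out of range. Wound fluid typically contains around 30 to 40 mg/mL protein, so your eluates are already diluted roughly 10 to 100 times. After another 1:10, even 2 ng/mL becomes 2 to 20 pg/mL, below many kits' lowest standard.

Start by rerunning six to eight eluates, spanning your protein range, neat, 1:2 and 1:4. Spike a second set with VEGF standard. If the low readings become measurable and recovery is 80 to 120%, use the lowest dilution that behaves linearly. Poor recovery that improves with dilution indicates interference, for example from soluble VEGF receptor.

If that doesn't explain it, consider degradation, since these ulcers are rich in proteases, and then retention on the collection material. Compare spiked eluate held on ice for five hours with and without inhibitors, and pass spiked eluate through a clean swab or dressing, keeping some untreated as a control. Absorbents can retain one protein while letting others through, so good total protein doesn't rule this out. If VEGF drops, try another material.

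For the next twelve patients, elute in 250 to 300 µL of PBS with protease inhibitors and 0.05% Tween 20, provided your other assays tolerate them. Use the same collection material for every VEGF sample, weigh it before and after, and freeze aliquots within two hours. Report VEGF per mg of protein too, and flag bloody samples because platelets release it.

If levels remain low, collect undiluted fluid under an occlusive film for an hour, or use a more sensitive, low-volume assay.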